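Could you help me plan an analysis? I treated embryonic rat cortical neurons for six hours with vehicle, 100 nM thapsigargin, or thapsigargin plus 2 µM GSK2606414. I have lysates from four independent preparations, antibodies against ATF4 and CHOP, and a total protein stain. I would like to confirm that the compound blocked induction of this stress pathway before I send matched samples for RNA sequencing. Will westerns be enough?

These signals arise because thapsigargin depletes calcium in the endoplasmic reticulum and activates PERK. PERK phosphorylates eIF2α, which slows general translation while favoring production of ATF4, and ATF4 then induces CHOP.

ATF4 can mislead when the drug is ISRIB, which acts downstream on eIF2B. In rat cortical neurons under your stress conditions, 500 nM ISRIB can partly restore translation with ATF4 nearly intact, despite suppressing it in HEK293 and neighboring non-neuronal cells. Not every lab sees this, so check both outputs if you ever use it. Your compound inhibits PERK itself and strongly lowers ATF4 in these neurons, so ordinary westerns are enough.

1. Load equal amounts of protein, keeping all three conditions from each preparation on one gel so that transfer differences do not distort the comparison.
2. Image the total protein stain, then probe for ATF4 and CHOP. Use exposures within the linear range.
3. Subtract local background and normalize each band to the total protein in its lane.
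4. Confirm that thapsigargin clearly raised both proteins above vehicle. Without induction, you cannot assess inhibition.
5. Calculate the fraction reversed as (thapsigargin − thapsigargin with inhibitor)/(thapsigargin − vehicle). Zero means no effect, and one means a return to baseline.
6. Plot the four values for each protein with their mean and confidence interval, treating each preparation as one replicate.
7. Expect a strong fall in ATF4 and a fall in CHOP. If ATF4 stays high, check the stock, dilution, and timing of addition before spending money on sequencing.

If both proteins fall consistently, conclude that the inhibitor suppressed their induction and send the matched samples.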